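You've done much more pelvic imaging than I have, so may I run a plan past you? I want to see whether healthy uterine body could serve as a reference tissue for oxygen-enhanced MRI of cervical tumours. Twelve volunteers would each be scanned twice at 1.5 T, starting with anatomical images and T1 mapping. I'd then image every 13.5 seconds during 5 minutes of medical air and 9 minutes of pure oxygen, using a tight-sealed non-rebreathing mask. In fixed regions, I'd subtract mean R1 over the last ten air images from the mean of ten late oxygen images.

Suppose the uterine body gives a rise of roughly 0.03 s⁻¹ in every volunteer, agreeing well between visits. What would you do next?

I'd take it into a small cervical cancer cohort, using the same protocol and measuring uninvolved uterine body alongside the tumour. A rise of 0.03 s⁻¹ is plausible for dissolved oxygen in well-perfused tissue, and seeing it in everyone at both visits is what you want from a reference.

Could bladder filling shift the uterus under your fixed regions? Somewhat, but that should vary between people and visits, so it would hardly produce such a consistent rise. I'd use your paired scans to calculate repeatability limits and define an expected response range. In patients, a normal uterine response would then confirm oxygen delivery, making a flat tumour response interpretable.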